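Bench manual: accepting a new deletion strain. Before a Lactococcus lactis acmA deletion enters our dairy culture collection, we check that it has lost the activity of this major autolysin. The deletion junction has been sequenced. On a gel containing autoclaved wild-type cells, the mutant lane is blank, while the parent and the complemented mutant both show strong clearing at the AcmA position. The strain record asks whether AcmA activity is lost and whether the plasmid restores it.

Keep the wild-type substrate, and read the blank lane as loss of detectable AcmA once the routine controls pass.

A different substrate is needed when the target is a minor hydrolase that never clears normal walls. A heavily cross-linked network probably survives limited cutting, so that search uses a poorly cross-linked derivative of the same strain, both stripped of wall polymers and unstripped. In this check, the parent and complemented lanes already show that the only enzyme in question clears ordinary cells.

1. Grow the parent, mutant and complemented strain to the same density. Autolysin levels can vary with growth phase, so the cultures must be comparable.
2. Prepare both cell extracts and supernatants, because the enzyme may be bound to cells or released.
3. Cast washed, autoclaved wild-type cells in the resolving gel at about 0.2% weight/volume. Mix them well, since an uneven background makes clearing hard to judge.
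4. Load equal culture equivalents side by side, and run a duplicate ordinary gel for protein staining. This rules out a lost or underloaded mutant sample.
5. Rinse the activity gel and renature it in the Triton-containing buffer, using the time and temperature that gave the parental band. Removing SDS allows the enzyme to refold.
6. Stain with 1% methylene blue in 0.01% potassium hydroxide, and destain in water. Digested regions appear pale against the remaining walls.
7. Accept the strain if the band is present in the parent, missing in the mutant and restored by complementation. Restoration ties the loss to acmA. Repeat any run in which the parental control fails.
8. Enter "AcmA activity undetectable, restored by complementation" in the record. Avoid describing the strain as free of hydrolases, because weak or poorly refolding enzymes could remain without affecting this conclusion.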